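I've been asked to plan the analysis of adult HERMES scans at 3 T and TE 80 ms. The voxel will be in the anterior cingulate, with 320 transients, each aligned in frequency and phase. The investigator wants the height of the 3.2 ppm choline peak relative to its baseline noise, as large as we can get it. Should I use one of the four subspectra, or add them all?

Smearing from drift is the obvious objection to adding, but alignment deals with that.

What gives me pause is assuming that more transients mean a better measurement. That can fail when a weak signal must be disentangled from its neighbours, probably because averaging leaves the overlap intact. Adult glutamate plus glutamine can be more variable in the HERMES sum than in the GABA difference spectrum, and can track linewidth. Neither version reliably orders people as short-TE PRESS does, however rescaled. Labs differ on this, so I'd check it if that were my target.

But I'm after the signal-to-noise ratio of a prominent singlet, with no weak multiplet to extract. Ordinary averaging applies, and four times the transients should roughly double the ratio. I'll add all four subspectra.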